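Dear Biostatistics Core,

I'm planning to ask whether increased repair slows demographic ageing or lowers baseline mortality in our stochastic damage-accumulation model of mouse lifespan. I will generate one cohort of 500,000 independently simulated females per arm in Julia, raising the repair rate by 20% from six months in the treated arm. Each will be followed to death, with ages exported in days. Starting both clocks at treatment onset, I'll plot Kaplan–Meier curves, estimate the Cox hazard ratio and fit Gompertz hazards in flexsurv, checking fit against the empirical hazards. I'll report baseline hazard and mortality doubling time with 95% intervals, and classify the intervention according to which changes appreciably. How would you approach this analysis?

The choice of time origin matters most here, because the Gompertz intercept is simply the hazard at time zero. With a clock starting at birth, a pure change in slope beginning at six months would also shift the extrapolated intercept and look like a mixed effect. Starting both arms at treatment onset avoids this, and your baseline then means the fitted hazard among six-month survivors. Earlier deaths introduce no bias because the arms follow identical rules until then.

A second risk is that the model does not produce Gompertz mortality. Damage takes time to adjust to a new repair rate, and threshold-crossing models often show decelerating hazards late in life. Either could make the fitted slope and intercept trade off misleadingly. Your comparison with empirical hazards addresses this directly, and 500,000 complete lifetimes per arm should make meaningful curvature obvious. The same comparison would expose a badly converged fit arising from the small per-day parameter values. Daily resolution itself is ample for lifespans of hundreds of days.

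If repair changes the doubling time, the hazards will not be proportional and the Cox ratio will be an average over follow-up. That does no harm here, since your classification rests on the Gompertz parameters. Using one cohort per arm is also sound, because the animals are simulated independently and share no cohort-level noise. The intervals will be very narrow and describe only simulation error at your chosen parameter values, so judging by appreciable change, as you propose, is appropriate.

I would run the analysis as planned, and I am fairly confident that it carries little risk of misclassification wherever your fit check holds. A longer doubling time would indicate slower demographic ageing in this model, a parallel downward shift in log hazard would indicate lower baseline mortality, and changes in both would indicate a mixed effect.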